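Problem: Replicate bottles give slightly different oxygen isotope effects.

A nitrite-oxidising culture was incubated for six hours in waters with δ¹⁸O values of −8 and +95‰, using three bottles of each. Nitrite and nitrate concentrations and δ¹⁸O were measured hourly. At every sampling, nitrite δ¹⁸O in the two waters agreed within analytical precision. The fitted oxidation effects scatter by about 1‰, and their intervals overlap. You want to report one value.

Diagnosis: This looks like ordinary replicate scatter, and a joint fit is appropriate.

Combining waters becomes risky when cells rapidly swap oxygen between nitrite and water. Any exchange that the model misses is then magnified by the label and absorbed into the fitted isotope effects. Such cultures need several graded waters, fitted separately before any pooling.

Here, however, nitrite followed the same course in waters more than 100‰ apart. Replacing even 5% of its oxygen would have separated the treatments by about 5‰. Exchange was negligible over this incubation, so extra label levels are unnecessary.

Action: Fit all six bottles with shared isotope effects, allowing each its own reaction rate. With oxidation as the only sink, use δnitrite ≈ δinitial − εoxidation ln f, where f is the fraction remaining and positive ε is normal. Allow either sign.

Model newly formed nitrate as δ¹⁸O ≈ ⅔δnitrite + ⅓δwater − E, where E combines the oxidation and water incorporation effects. Heavier nitrate in labelled bottles is expected, because one of its oxygen atoms comes from water. Inspect the residuals and report the pooled estimates with their intervals.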